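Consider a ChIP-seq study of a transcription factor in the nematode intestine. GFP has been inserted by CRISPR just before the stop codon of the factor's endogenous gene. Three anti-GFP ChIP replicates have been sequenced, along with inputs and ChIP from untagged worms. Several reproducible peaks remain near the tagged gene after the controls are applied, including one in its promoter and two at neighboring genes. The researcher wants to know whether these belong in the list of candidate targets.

Most people would judge these peaks by the same criteria as all the others, and here that is correct. Require enrichment over input, absence from the untagged ChIP and agreement among replicates. Then inspect the summits, look for the motif and assign nearby genes.

Peaks around a tagged gene need different handling when the factor is expressed from an added BAC or fosmid that the control lacks. Reads from the extra copies align to the clone's source interval, which can fill with suspect calls despite the controls. In that design, the whole interval is excluded and peaks are restored only with independent support.

These worms, however, carry GFP at the endogenous locus. The gene and its neighbors have the same copy number in both strains, so there is no interval to exclude. Masking the region would only discard plausible binding sites.

Keep all three peaks and list their genes as candidates. The promoter peak suggests autoregulation, although, as at any other site, showing that binding changes transcription requires expression data.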